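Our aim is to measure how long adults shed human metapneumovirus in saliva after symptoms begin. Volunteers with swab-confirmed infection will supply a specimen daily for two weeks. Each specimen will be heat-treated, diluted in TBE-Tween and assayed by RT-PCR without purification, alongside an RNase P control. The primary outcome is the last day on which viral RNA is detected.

Buffered specimens will rest upright for at least five minutes, and only the upper liquid will be pipetted. Remixing can introduce inhibitory particles, raise Ct and falsely shorten shedding. Even after settling, viral signal can vanish while RNase P stays normal, so the negatives that define each endpoint will be confirmed on extracted RNA. Because evidence for settling is sparse, comes from another virus and varies by laboratory, we will first compare detection and Ct in mixed and settled aliquots of individually spiked negative salivas.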